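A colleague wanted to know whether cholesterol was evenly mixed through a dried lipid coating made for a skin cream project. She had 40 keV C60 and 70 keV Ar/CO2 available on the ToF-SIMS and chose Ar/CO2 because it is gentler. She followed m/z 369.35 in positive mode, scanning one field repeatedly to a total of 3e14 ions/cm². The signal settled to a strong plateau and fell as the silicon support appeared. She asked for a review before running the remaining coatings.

Keep the Ar/CO2 beam and run the other coatings the same way. Low damage is a sound reason for choosing it in this experiment.

That reasoning can mislead when dried brain is imaged in one positive-mode pass at around 1e12 ions/cm². Most impacts then land on fresh material, and the amount ejected and ionised matters greatly. C60 at 40 keV gives more m/z 369 there than Ar/CO2, and water clusters are the starting choice for grey matter.

Her dose is hundreds of times higher, and she has eroded the coating down to its support. This is a depth profile, in which each scan samples material left by earlier impacts. Damage accumulates, so C60's single-pass advantage cannot be assumed. Her strong plateau also gives no sign that she is short of counts.

She should hold the beam settings constant, plot the signal against accumulated dose, and repeat on a few fresh fields. As usual, the initial transient and the silicon interface should be left out when judging uniformity.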